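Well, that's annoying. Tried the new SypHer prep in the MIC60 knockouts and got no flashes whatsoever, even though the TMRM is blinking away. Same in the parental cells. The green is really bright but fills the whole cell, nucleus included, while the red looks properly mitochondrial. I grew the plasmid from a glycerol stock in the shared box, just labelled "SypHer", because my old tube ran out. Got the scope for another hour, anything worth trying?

That stock is almost certainly untargeted, cytosolic SypHer. Green in the nucleus of both lines fits a missing targeting sequence, so the absent flashes tell you nothing about MIC60. Overexpression swamping import is a distant second.

I'd use the hour like this:

1. Spend five minutes on the dimmest green cells. If they show mitochondrial labelling, record those and use less DNA next time. If they're diffuse too, give up on the green today.
2. Give 40 minutes to TMRM alone, alternating knockout and parental dishes with identical settings. Try two minutes per field at one or two frames per second, keeping the light low because it can trigger blinking. That gives you usable depolarization frequencies and durations.
3. Finish by adding about 20 µM digitonin to a dish you're done with, ideally in calcium-free buffer. Cytosolic probe should drain within a few minutes, exposing any mitochondrial pool.

Afterwards, send the prep for whole-plasmid sequencing and check for an in-frame targeting sequence. If you still have your old empty tube, rinse it with 10 µl of water and transform that, as there's often enough DNA left. Otherwise, get a verified mito-SypHer stock and check its overlap with TMRM before booking again.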